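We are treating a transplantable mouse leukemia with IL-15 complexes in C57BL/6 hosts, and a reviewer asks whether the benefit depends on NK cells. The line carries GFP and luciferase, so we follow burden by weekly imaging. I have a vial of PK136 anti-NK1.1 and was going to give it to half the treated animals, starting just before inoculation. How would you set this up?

The deciding question is whether your leukemia carries NK1.1. Tumors can express markers outside their assigned lineage. If PK136 clears leukemia cells as well as NK cells, burden could stay low even though the treatment has stopped working. An isotype group and perfect NK depletion would not expose that.

1. Stain your inoculation stock with labeled PK136. Include Fc block, a viability dye, an isotype and C57BL/6 splenocytes as the positive control. Repeat on leukemia from untreated mice, using GFP to exclude host cells, because the marker may appear only in vivo.

2. Compare PK136 with isotype in mice receiving no IL-15. Slower growth indicates an effect independent of therapy. If it persists in hosts already lacking the targeted lymphocytes, direct action becomes likelier.

3. If the leukemia stains, change the design. My first choice would be to knock NK1.1 out of the line, then verify that growth and IL-15 benefit are preserved and that the direct antibody effect is gone. Genetically NK-deficient hosts are another option, although their immune responses may differ in other ways. Either needs validation in your model. Earlier dosing is unreliable because PK136 may still be present at inoculation.

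4. With a negative or validated knockout line, run IL-15 or vehicle crossed with PK136 or isotype. Adjust dosing to depletion measured with a separate marker, such as NKp46. Remember that PK136 also targets some T cells.

5. For each antibody, subtract mean log burden in treated mice from that in vehicle mice. The benefit under isotype minus the benefit under PK136 estimates the depleted cells' contribution. Check that vehicle mice given PK136 remain well above imaging background. This calculation cannot reliably rescue a susceptible line, since killing changes how much leukemia remains to be controlled.

If the benefit holds or grows and direct action remains possible, tell the reviewer that NK dependence is undetermined.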